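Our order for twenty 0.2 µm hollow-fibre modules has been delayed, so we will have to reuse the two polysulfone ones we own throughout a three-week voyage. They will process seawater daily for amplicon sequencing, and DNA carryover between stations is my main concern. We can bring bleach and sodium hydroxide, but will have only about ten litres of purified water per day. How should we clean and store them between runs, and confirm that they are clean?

Use bleach to destroy DNA and sodium hydroxide to remove organic fouling, cleaning immediately after each run. Polysulfone generally tolerates both, but check the limits for your modules' potting and seals.

First flush with filtered seawater, saved from the run's permeate, then displace it with about 0.5 L of purified water, because hydroxide precipitates magnesium from seawater and can block the fibres. Recirculate 0.5 L of 0.1 to 0.5 M NaOH for 30 minutes and rinse with 0.5 L. Follow with 0.5 L of fresh bleach at about 500 ppm free chlorine (a 1:100 dilution of 5% stock) for 30 minutes, if the maker allows it. Send both solutions through the membrane and all the tubing. Never mix bleach with acid or guanidine extraction waste.

Rinse with about 2 L in several small fill-and-drain cycles, until test strips show no chlorine and the pH matches the rinse water on both outlets. With a 0.5 L blank, that totals about 4.5 L per small module. Alternating the two leaves more water in reserve. Store them wet and capped in 0.1 M NaOH, never in bleach, and rinse before use. At the next station, run several litres of its seawater through to waste before collecting.

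To confirm cleanliness, process the blank just before sampling, recovering and extracting it exactly like a sample. Collect one every run, along with occasional blanks of the water alone. Compare 16S copies by qPCR, aiming for under 0.1% of a sample's total, and sequence the blanks to look for the previous station's taxa. Record which module handled each station.

Trial the whole cycle ashore with a distinctive culture, including a spiked blank to check for PCR inhibition. If DNA persists, lengthen or repeat the bleach step. At sea, track clean-water flow and do a pressure-hold test every few days to catch fouling or broken fibres. Pack Sterivex filters as a fallback, since 1 to 2 L usually suffices for amplicons.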